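On a scrap of filter paper, an enzyme that cuts and rejoins sugar chains can seem sluggish, although it works briskly on dissolved substrates. It probably sticks to the fibres and reaches few chains. The customary 0.1% albumin fails to rescue it, whereas several percent helps. In general, an extensive solid can capture protein by weak contacts, despite a token blocker.

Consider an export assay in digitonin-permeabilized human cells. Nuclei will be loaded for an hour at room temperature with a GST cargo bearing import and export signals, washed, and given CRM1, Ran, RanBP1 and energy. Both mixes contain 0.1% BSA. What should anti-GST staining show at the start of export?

Cytoplasmic remnants, like paper, present a large, lightly blocked surface. Here the captured protein is visible, so if 0.1% BSA proves too little, you may see cytoplasmic staining even at time zero, easily mistaken for cargo already exported.

Raising BSA to 1% helps, but this system has another remedy that the cellulose case could not predict. Triton X-100 at 0.01% can suppress sticking slightly better, while nuclei still load and keep antibodies out. Include it in both mixes, and follow export as nuclear cargo intensity divided by DNA stain intensity. Since support is only qualitative, verify integrity after the whole incubation. An antibody to nuclear PARP, applied without further detergent, should stain a 0.25% Triton control but not the assay nuclei, and loaded nuclei should retain cargo when export factors are omitted.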